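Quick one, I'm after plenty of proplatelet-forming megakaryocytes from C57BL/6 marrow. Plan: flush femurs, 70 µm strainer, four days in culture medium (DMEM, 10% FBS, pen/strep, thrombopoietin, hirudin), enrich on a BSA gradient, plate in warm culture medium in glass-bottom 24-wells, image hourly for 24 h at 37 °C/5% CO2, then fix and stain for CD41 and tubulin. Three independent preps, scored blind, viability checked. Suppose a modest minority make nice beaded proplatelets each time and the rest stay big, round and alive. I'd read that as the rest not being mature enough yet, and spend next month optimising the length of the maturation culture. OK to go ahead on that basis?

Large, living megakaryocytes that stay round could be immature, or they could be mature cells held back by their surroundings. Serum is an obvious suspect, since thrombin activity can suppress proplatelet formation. Hirudin covers thrombin at both stages, but it leaves serum's growth factors untouched. Is the medium that suits maturation also the right one for the final step? Megakaryocytes mature by repeatedly replicating their DNA, which those growth factors support. To extend proplatelets, they must turn their microtubules to a quite different job, one that is unlikely to go with continued cycling. Your plan returns the enriched cells to fresh 10% FBS just when you want that switch. Mature cells could therefore stay big, round and alive because the medium keeps urging them to grow. Three preps would repeat the effect, and every culture length you tried would be scored under the same restraint.

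I would not commit the month on that reading yet. Keep serum for the four-day maturation, then split each of your three preps straight after the gradient, washing gently and plating in either complete medium or warm serum-free DMEM, with thrombopoietin and hirudin held constant. Results with serum withdrawal are mixed between labs, so you need this comparison in your own cells. Compare absolute counts and viability over the 24 hours, since losing round cells would inflate the percentage. A real gain without serum would show that capable cells were being held back, while no gain would make maturation time a better bet.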